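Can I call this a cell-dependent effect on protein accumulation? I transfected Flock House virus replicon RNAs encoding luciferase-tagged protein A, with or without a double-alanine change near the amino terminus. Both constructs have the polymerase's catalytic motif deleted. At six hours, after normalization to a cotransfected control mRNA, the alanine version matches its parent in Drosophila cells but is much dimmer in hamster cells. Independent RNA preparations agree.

Yes, that is a reasonable reading. A mutant that looks normal in just one host needs its RNA sequenced when it can replicate, because wildtype revertants may arise and supply the signal. Both of your constructs lack the catalytic motif, so nothing copies them and no revertant can take over. The light comes from translation of the RNA you delivered.

Divide normalized mutant signal by normalized parent signal within each line, then compare those ratios across independent transfections. An immunoblot will confirm that dimmer signal reflects less protein.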